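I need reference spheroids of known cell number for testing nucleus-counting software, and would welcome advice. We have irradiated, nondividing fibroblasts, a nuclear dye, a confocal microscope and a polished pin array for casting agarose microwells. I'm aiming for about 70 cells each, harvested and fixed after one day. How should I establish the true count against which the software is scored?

Proliferation before fixation would be the usual concern, but your fibroblasts cannot divide.

The weaker link is that your standard assembles itself at the foot of walls from which a solid has been withdrawn. Withdrawal can gouge a soft material, and even a slippery surface holds objects once it has crevices. Any fibroblasts held there would be absent from the harvested spheroid. Scored against 70, accurate software would seem to undercount, and you might tune it to split nuclei in two.

Polished pins don't prevent this. On the sparse evidence available, demolded agarose can retain 10–50% of the cells, most of them for days, so the number seeded only sets a ceiling on the truth.

Build the reference by subtraction. Keep the suspension stirred, and count about ten test dispenses to learn the delivery and its spread. Label the cells, and just before harvest image each reference well from its rim to its floor. Deduct all cells outside the aggregate from the delivered number, and count the nuclei of a few spheroids by hand as a cross-check. Score the software against these measured values, carrying the dispensing spread as their uncertainty.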